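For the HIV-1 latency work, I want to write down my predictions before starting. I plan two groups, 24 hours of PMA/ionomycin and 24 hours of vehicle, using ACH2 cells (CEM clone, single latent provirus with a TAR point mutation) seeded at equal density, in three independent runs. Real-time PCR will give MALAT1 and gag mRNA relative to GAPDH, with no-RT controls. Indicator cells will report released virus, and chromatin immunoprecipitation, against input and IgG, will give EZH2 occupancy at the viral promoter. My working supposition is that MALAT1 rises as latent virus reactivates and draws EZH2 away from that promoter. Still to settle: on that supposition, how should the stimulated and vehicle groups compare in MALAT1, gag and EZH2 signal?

Your supposition links three measurements, so the first question is whether ACH2 can show all three. It is a single clone with one integration site, and its TAR mutation weakens the response to Tat, so any MALAT1 relationship could be peculiar to it. To overturn your predictions, though, that defect would have to prevent induction or leave no EZH2 to displace. ACH2 responds strongly to phorbol ester through PKC and NF-κB, and the mutation gives no obvious reason for EZH2 to be absent. The choice of clone mainly limits how far you can generalise.

The other consideration is that PMA/ionomycin changes much of the transcriptome, potentially including GAPDH. A modest shift would barely affect a large gag induction, but it could colour a small MALAT1 change, so check that GAPDH Ct values are steady at equal RNA input.

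On your supposition, stimulated cells should have higher MALAT1, much higher gag mRNA and lower EZH2 occupancy at the viral promoter than vehicle cells, with more indicator signal from released virus. Vehicle cells should show low but detectable gag, since ACH2 is slightly leaky, and EZH2 enrichment clearly above IgG. After stimulation, EZH2 as a percentage of input should fall towards the IgG level, without necessarily reaching it, and no-RT controls should remain negative or negligible. That pattern would be consistent with your model, while showing that MALAT1 causes the EZH2 loss would require a later test of whether depleting it preserves occupancy.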